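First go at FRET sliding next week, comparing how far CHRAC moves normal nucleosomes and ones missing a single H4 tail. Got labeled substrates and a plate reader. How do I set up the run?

Start with 10 nM end-positioned nucleosomes in 20 mM HEPES pH 7.5, 50 mM KCl, 3 mM MgCl2 and 0.1 mg/ml BSA, using 30 µl in black nonbinding 384-well plates at 25 °C. Pilot 5 to 50 nM CHRAC to find saturation. Record a baseline, add 1 mM ATP, and read donor and acceptor every 10 seconds for 30 minutes, lowering ATP if it's too fast.

Run both substrates together in triplicate, with no-ATP, no-enzyme and donor-only wells, and compare acceptor/donor ratios.

FRET mostly reports leaving the end and goes blind after roughly 15 to 20 bp. To learn how far they move, quench parallel samples with excess ADP and competitor DNA and run a 5% native gel. Unless the missing tail is oriented, you may see fast and slow populations.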